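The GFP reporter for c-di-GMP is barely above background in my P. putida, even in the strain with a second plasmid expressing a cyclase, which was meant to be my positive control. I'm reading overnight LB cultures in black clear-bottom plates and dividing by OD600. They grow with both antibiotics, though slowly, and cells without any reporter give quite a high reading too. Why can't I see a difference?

Most likely, background is swamping your signal. LB fluoresces strongly in the GFP channel, and P. putida can add fluorescent pyoverdine. Overnight cultures also blur differences, because stable GFP accumulates and poor aeration limits its maturation. Grow fresh, well-shaken cultures to an OD600 around 0.5 (early stationary phase if the cyclase's promoter needs RpoS), wash into PBS, and read at about 485/515 nm. Subtract the buffer blank, divide by OD, then subtract the value for cells without reporter.

Your positive control may also be failing. The slow growth could just reflect two antibiotics, but high c-di-GMP selects for broken cyclase plasmids. Use fresh transformants, add inducer if needed, and check that the plasmids have compatible replicons. The brightest cells may also be stuck in clumps or on the tube wall, so disperse those before sampling.

The quickest check is to put washed cells under a fluorescence microscope and spot the cultures on Congo red agar, alongside a reporter strain carrying empty vector. Visibly brighter cyclase cells mean the problem is your plate measurement. Smooth, pale colonies suggest an inactive cyclase, while red, wrinkled colonies with dark cells implicate the reporter, so sequence it. If colonies are still smooth at 48 hours, check the cyclase plasmid by digestion and, if it's altered, reintroduce the original by mating, since electroporation may rearrange some pBBR1 cyclase constructs.

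If the signal is real but small, try iron-supplemented M9 to suppress pyoverdine, or use flow cytometry. LC-MS of extracts will settle whether c-di-GMP actually rose.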